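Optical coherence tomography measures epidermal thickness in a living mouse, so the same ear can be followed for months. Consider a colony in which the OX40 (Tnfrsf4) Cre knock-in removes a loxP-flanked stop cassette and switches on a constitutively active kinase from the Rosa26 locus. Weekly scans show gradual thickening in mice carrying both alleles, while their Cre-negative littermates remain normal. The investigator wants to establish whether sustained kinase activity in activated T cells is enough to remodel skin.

A stop cassette is removed wherever Cre acts, and this driver acts extensively in healthy epidermis and hair follicles. The mice must therefore be presumed to express the kinase in both keratinocytes and T cells. Cre-negative littermates express it in neither, so no number of scans can assign the thickening to one lineage.

Separate the two by transplantation. Give irradiated, congenically marked, Cre-negative hosts marrow from donors carrying both alleles, or from donors carrying Cre alone. Allow eight to twelve weeks, confirm chimerism, and resume scanning. In parallel, put wild-type marrow into mutant and control hosts. Thickening that follows the donor implicates blood-derived cells, and transfer of purified T cells can narrow this further. Thickening that follows the host points to the skin.

The evidence for epidermal recombination rests on reporter imaging and one floxed gene, and alleles vary in sensitivity, so measure cassette excision in sorted keratinocytes. Expect an excised band in ear biopsies as well. It need not indicate inherited excision, which is better tested in sorted B cells.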